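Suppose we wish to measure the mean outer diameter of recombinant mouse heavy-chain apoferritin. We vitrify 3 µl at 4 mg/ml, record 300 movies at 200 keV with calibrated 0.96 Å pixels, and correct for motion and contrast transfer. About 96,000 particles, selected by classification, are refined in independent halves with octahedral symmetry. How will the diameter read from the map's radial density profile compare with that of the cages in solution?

Vitrification cools a thin film of solution so quickly that the water becomes a glass without crystallizing. The protein stays hydrated, with no stain coating it and no drying to collapse it. Apoferritin is a rigid shell of 24 subunits arranged with octahedral symmetry, so imposing that symmetry averages parts that really are equivalent. The radial density profile then shows a solvent-filled cavity, a band of protein density, and a fall to the solvent level at the outer surface. Its distance scale comes from the pixel size, which has been calibrated.

We might ask whether cooling shrinks the cage enough to matter. Proteins do contract slightly at cryogenic temperatures, by roughly one percent or less in linear dimensions. For a cage about 120 Å across, that is around 1 Å at most. To change the answer appreciably, the shell would have to compact by several percent, and a tightly packed, water-filled assembly has little scope to do that during a rapid plunge. The contraction is also no larger than the ambiguity in deciding where a bumpy protein surface ends, so it does not affect a measurement of overall size.

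With about 96,000 particles, each contributing 24 equivalent views, noise in the radial average will be negligible. Classification removes broken cages and contaminants, and the intact cages that remain have essentially one size, fixed by their subunit packing. We can define the edge consistently as the radius at which the density has fallen halfway from the shell's peak to the solvent level, and double it.

The diameter from the map will therefore agree closely with that of the cages in solution. It should be about 12 nm, with any real difference amounting to roughly a percent or less.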